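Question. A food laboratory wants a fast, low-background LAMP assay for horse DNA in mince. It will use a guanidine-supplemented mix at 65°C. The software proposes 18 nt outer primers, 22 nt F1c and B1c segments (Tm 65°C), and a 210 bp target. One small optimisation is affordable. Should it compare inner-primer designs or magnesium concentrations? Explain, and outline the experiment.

Model answer. The design applies a two-strand melting calculation to pairing within one molecule. Such pairing is probably stronger than calculated, so the segments end up longer than necessary, which may encourage unwanted primer interactions. Here F1c and B1c close the hairpins. A magnesium series would carry any excess length into every tube, and its winner could still be a mediocre assay.

Compare inner primers, because stems of roughly 12-17 nt often improve speed or background. Shorten F1c and B1c together from their 5′ ends to about 17, 15, 14 and 12 nt, spanning Tm 57°C to 40°C, with all other segments fixed. Performance does not track length steadily, so test every pair with replicate positives and no-template controls for 90 minutes. Among the pairs whose worst control is cleanest, select the fastest.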